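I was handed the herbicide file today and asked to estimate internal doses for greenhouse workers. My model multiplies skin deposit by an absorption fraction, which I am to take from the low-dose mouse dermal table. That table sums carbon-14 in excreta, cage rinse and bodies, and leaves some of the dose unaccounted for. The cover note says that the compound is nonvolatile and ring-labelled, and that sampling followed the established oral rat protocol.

Label exhaled as CO₂ was absorbed first, and this table never counted it. Rats can exhale almost none while dermally dosed mice lose perhaps a quarter of their uptake, ring label notwithstanding. That figure is thinly supported, so I can't scale by it. Nor can I cap the loss with oral mouse data or call everything missing CO₂.

I'll mark the fraction as a lower bound and warn that worker doses may be substantially underestimated. To settle it, I'll request a matching, full-duration run with volatile and CO₂ traps, then add the exhaled label.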